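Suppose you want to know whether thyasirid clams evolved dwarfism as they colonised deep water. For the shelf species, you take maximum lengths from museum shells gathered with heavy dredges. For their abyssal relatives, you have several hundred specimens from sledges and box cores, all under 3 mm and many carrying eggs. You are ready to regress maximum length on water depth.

Before fitting that line, notice that your gear changes with depth. Sledges skim, and cores cover little seabed, so both could miss big clams that are buried, rare or clumped. That alone could produce your slope. Eggs show only that an animal can breed, and it may grow and change shape afterwards.

So label every maximum with gear, penetration, sieved depth and area. For cores lacking large animals, three divided by total area approximates the 95% upper density limit. One square metre permits three per square metre, even ignoring clumping and unsieved mud.

Now comes the decisive job. Find abyssal trawls that dug in and returned masses of sediment. Examine their large shells under every name, linking them to yours by prodissoconch or DNA. Plot proportions against length to see whether shape has settled. Then compare species sampled in comparable ways.

Without such material, report observed and ripe sizes separately, and leave full-grown size, form and dwarfism unresolved. These clams may really be tiny, and the few observations behind this warning offer no numerical correction.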